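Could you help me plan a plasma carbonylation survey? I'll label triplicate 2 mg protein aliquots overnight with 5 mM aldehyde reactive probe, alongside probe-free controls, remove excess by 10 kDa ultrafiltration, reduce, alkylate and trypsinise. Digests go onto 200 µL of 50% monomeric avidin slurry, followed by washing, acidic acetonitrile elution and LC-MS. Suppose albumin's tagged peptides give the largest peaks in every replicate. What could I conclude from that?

I'd start with what goes into the tube. Albumin is over half of plasma protein, so each aliquot contains roughly 17 nmol of it. It could give the largest peaks even if it were less modified per molecule than many other proteins.

Next I wonder whether all that unlabelled digest could hinder capture or suppress ionisation. Ordinary peptides don't compete appreciably for avidin's biotin pocket, and washing removes most before LC-MS. Some will stick to the resin, as the probe-free controls will show, but they would have to suppress other proteins' peptides selectively and severalfold to create albumin's lead. That seems unlikely.

Leftover probe is a real competitor, because it carries biotin. Assuming a 200 µL reaction, I'd start with 1 µmol, against roughly a nanomole of protein carbonyls and a resin capacity of a few to perhaps tens of nanomoles. One filter spin wouldn't suffice, so I'd use four or five tenfold buffer exchanges. Carryover would mainly reduce overall recovery, though, and is unlikely to put albumin on top artificially.

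Then I ask what else the probe labels. Its aminooxy group reacts with aldehydes and ketones whatever their origin, including glycation adducts. Roughly a tenth or more of albumin is glycated, so even partial overnight labelling could rival the oxidation signal. Probe-free controls wouldn't reveal this, but the adduct masses and fragment spectra can distinguish sugar adducts from products such as aminoadipic and glutamic semialdehydes.

With the tags confirmed by MS/MS and absent from the controls, I'd conclude that albumin is the leading source of detected probe-reactive peptides, and probably a major carbonyl carrier in this plasma, as its abundance predicts. I'd assign each modification before calling it oxidative. Peak size alone wouldn't show that albumin is unusually susceptible or what fraction is modified, which would require site-specific standards and normalisation to protein abundance.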